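Staining cells for a displayed protein fragment should reveal how much they show to the immune system. But destroying the parent protein can also increase the molecules that hold fragments, probably because fragments are scarce. Expressing one per the other mutes the response.

Splicing analysis can err the opposite way. It scores each gene segment against its whole gene, and software that inflates whole-gene changes produces imaginary splicing. Neither score reveals that its benchmark has shifted.

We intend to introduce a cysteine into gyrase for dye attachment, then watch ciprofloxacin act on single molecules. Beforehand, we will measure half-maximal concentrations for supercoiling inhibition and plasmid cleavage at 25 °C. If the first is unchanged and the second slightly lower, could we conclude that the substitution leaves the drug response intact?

A half-maximal dose also has a built-in benchmark, and losses shared with a benchmark vanish from view. Maximal cleavage is the counterpart of the holder molecules and the whole gene. If it falls, we could spend months filming a resistant enzyme as though it were normal.

Those results would establish only retained potency. A variant can give exactly that pattern while its capacity for drug-induced cleavage has collapsed. Go back to the gels, ensuring saturating drug, matched enzyme and DNA, and comparable drug-free activity. Calculate linear plasmid as a percentage of input, less each enzyme's untreated value. Call the response intact only if the net plateau also matches wild type's.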